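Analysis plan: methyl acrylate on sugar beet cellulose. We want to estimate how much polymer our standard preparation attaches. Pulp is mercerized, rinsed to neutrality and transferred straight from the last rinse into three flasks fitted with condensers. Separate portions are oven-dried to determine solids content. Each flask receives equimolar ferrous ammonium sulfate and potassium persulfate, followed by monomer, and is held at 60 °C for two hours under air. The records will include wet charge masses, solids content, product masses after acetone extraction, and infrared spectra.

We will use the ordinary mass gain calculation. That figure can badly understate what a cellulose can accept when it has been dried after mercerization and reacted immediately, probably because closed pores hide its grafting sites. Such material needs a day in water first. Our pulp goes directly from rinse to flask, and only the solids samples enter the oven beforehand. There is no drying to reverse, so we will add no soaking stage.

Starting dry mass will be the wet charge multiplied by its solids fraction. Products will be washed with water, Soxhlet-extracted with acetone for 72 hours and dried, with a second extraction to confirm stable mass. Percent grafting will be 100 × (extracted dry mass − starting dry mass) / starting dry mass.

We will report all three values, their mean and their standard deviation. The ester band near 1735 cm⁻¹ will be compared with that of the mercerized pulp, because residual hemicellulose also absorbs there. The mean will be read as this preparation's yield under the stated conditions.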